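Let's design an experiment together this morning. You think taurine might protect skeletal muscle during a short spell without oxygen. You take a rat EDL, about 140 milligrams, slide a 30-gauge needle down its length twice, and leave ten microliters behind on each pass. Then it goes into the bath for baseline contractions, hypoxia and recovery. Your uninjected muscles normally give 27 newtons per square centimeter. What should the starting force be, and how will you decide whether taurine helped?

Most of you will guess 26, because the needle is tiny. Write down 19 instead. That's your usual force times 0.7. You would lose about as much with an empty syringe, because the damage comes from the needle. Perhaps it cuts across many slanting fibers, though that explanation hasn't been tested.

So if your taurine muscles start a third down, or slightly more, you haven't shown toxicity. You must compare them with vehicle muscles punctured in exactly the same way.

My 0.7 comes from sparse evidence, so find your own. Run some muscles untreated, some with the needle alone and some with vehicle, all on the same schedule. The first set should reach your usual force, and the other two should sit together below it. Stimulate at 100 to 200 hertz, because an injured muscle can twitch quite normally.

Now, did taurine help? Divide recovered force by the baseline you took after injecting, and compare that fraction with vehicle. Then show me absolute specific force too. A protected muscle may still finish weaker than one you never injected.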